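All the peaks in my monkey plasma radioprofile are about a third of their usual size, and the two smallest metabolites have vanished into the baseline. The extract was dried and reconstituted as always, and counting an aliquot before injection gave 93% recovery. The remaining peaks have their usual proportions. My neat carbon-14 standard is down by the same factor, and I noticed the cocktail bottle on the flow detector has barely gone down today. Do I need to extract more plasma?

No, this looks like poor scintillation cocktail delivery. Your neat standard fell equally and recovery was 93%, so the extraction is fine, while the barely used bottle suggests too little cocktail is reaching the cell.

Check that the cocktail pump is enabled at the right flow, the inlet is submerged and the line isn't kinked or leaking. Prime out any air, then measure delivery into a cylinder for five minutes against the set rate, typically about three times the LC flow. If it remains low, check the inlet filter, check valves and seals.

Once the standard gives its usual area, reinject your extract and the two small peaks should return. Repeat today's affected runs rather than scaling them. If the pump needs repair, collect fractions and count offline.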